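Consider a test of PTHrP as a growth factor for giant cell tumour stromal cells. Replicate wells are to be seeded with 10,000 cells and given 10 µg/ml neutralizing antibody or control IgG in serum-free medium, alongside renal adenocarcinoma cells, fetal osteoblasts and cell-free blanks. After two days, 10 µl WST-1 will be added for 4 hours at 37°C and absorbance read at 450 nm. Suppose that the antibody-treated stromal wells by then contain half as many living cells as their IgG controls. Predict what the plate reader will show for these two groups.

WST-1 is a pale tetrazolium salt that living cells reduce, using electrons from NADH and NADPH, to a soluble orange formazan that absorbs near 450 nm. Over a fixed incubation, the colour produced is approximately proportional to the number of living cells multiplied by their average reducing activity. Dead cells contribute very little, while the medium and reagent add a small background measured by the blanks.

Blocking a growth factor might also change the activity of each surviving cell. To hide a halving of cell number, though, the survivors would have to double their reducing activity, and there is no reason to expect that from withdrawing PTHrP. Both groups contain the same cell type in the same serum-free medium for the same time. A modest slowing of metabolism is more plausible, and would only widen the difference a little.

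The antibody-treated stromal wells will therefore be visibly paler and give about half the blank-corrected absorbance of the IgG wells. Seeding 10,000 cells and developing for 4 hours are both within the normal working range for this assay. As an illustration, if the blanks read 0.10 and the IgG wells read 1.10, the antibody wells should read roughly 0.60. Subtracting the blank gives 0.50 against 1.00, or about 50% of control, in line with the number of living cells.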